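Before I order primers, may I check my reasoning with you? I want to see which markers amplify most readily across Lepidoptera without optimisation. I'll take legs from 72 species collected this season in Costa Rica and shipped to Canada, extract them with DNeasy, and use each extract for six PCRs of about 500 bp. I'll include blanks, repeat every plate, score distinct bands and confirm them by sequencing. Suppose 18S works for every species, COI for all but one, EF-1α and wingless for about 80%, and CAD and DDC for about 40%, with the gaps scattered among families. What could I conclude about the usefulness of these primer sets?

Let's picture the results as a grid, with 72 extracts down the side and six markers across the top. If bad DNA caused the gaps, we would expect whole rows to fail. Instead, every extract gives 18S and all but one give COI, at about the same length as the other targets. With the sequences confirmed as the expected moths and butterflies, we can dismiss unusable extracts as the main explanation.

We should allow that 18S and COI have many copies per cell, so a weak extract could support them while failing for single-copy genes. But EF-1α and wingless are low-copy nuclear targets, and each works in about 80%. Even if all their failures came from poor DNA, that would account for only about 20 of the 60 percentage points missing for CAD and DDC. With this season's specimens and 500 bp products, widespread degradation is unlikely. We can check by seeing whether CAD and DDC still often fail in extracts positive for both EF-1α and wingless.

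We might also wonder whether different cycling conditions would rescue CAD and DDC. They might, since mismatches, primer degeneracy and introns can all prevent a clean band. But our question is what works without optimisation, so needing that effort is part of the result.

We can therefore conclude that, under this protocol, the 18S and COI primers are nearly universal across the sampled Lepidoptera, EF-1α and wingless are broadly useful with some gaps, and CAD and DDC are unreliable for routine use without further work. The scattered failures suggest that no single family drives the ranking, although 72 species cannot separate markers within each pair. The conclusion concerns these primers on genomic DNA, and does not imply that genes are absent or rank their phylogenetic value. Your reasoning holds, so go ahead and order.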